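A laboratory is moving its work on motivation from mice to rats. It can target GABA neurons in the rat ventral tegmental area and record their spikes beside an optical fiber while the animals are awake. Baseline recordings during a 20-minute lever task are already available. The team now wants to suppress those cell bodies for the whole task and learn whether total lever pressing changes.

Start with eNpHR3.0 at about 10 mW, and verify it in rats for the full 20 minutes. The reason follows from how the measurement arises.

Let b(t) be firing without light, and let s(t) be the fraction that light removes. Observed firing is b(t)[1 − s(t)], so remaining activity is

R(t) = 100 × light-on firing / light-off firing = 100[1 − s(t)].

The baseline cancels only when behavioral states match. Presses accumulate throughout the task, so the result depends on s(t) throughout. A brief pulse samples only its beginning, while photocurrents measured elsewhere omit this circuit's response to prolonged pumping.

If suppression lasted one minute, it would cover just a twentieth of the task. That is the danger with eArch3.0: despite large currents, its effect in mouse VTA GABA neurons can wane that quickly, whereas eNpHR3.0 can persist for 30 minutes.

The mouse evidence is slim, varies by laboratory and may not transfer. Therefore, estimate R(t) in seconds-long bins for one minute, then in minute-long bins, and require it to stay low.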